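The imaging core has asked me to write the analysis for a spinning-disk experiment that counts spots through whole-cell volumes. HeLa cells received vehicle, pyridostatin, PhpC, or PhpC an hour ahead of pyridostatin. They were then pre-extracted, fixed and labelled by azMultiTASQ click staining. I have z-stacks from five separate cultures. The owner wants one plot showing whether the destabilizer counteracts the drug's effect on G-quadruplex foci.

My first instinct is to plot the combination against pyridostatin alone, but that assumes both start from the same level. Under this staining, PhpC by itself may multiply cytoplasmic foci around fourfold and lift nuclear foci by about half. Counting in three dimensions won't remove that background, and it could bury real suppression.

So I'll plot two paired fold changes per culture, using mean counts: drug over vehicle (L/V), and combination over PhpC alone (PL/P). Provided the first clearly exceeds one, a smaller second value points to suppression. My test will be whether log[(PL/P)/(L/V)] falls below zero across cultures.

The script must separate nucleus from cytoplasm, mask nucleoli and lock thresholds within each experiment. It should also check that PL − P is less than L − V, since a bigger denominator can mimic inhibition. I'll inspect the densest stacks for merged spots.

P/V gets its own panel. The rise is unexplained and not widely replicated, so I need to see whether these cells show it.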